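What does a reassuring picture actually prove? After some drug treatments, Leishmania parasites still glow with their fluorescent marker and shut out a death stain. That proves that they have protein and membranes. Mostly their cultures fail to grow again, and we don't know why some lines recover better.

Or watch the actin cones that sweep along a fly's sperm bundles to separate the cells. In a mutant they may make the journey perfectly well, yet leave the sperm without individual membranes. Each picture certifies something easier than the real task.

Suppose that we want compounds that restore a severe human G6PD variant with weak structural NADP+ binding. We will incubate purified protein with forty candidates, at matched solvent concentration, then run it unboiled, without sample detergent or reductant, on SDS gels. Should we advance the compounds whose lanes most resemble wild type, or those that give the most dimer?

Pairing is our easier task, the sealed membrane or the travelling cone, and it can succeed while catalysis fails. Maximising it could reward compounds that preserve broken enzyme.

You need one fact that no analogy supplies. Wild type runs here as about 70% monomer, whereas severe variants can remain as a slow, dysfunctional dimer, probably bent out of shape. So aim for the wild-type pattern. Measure each dimer band separately as a fraction of the lane, count excess slow dimer as the defect, and look for its decline. Don't penalise normal dimer, whose stabilisation may help. Since laboratories' findings vary, verify the pattern with untreated controls, and confirm each hit by NADPH production.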